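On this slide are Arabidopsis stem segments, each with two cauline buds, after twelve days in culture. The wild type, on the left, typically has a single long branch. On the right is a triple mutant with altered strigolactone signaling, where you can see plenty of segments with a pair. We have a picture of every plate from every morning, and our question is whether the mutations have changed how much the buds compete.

The standard move is to calculate the final relative growth index, longer branch over combined length, and its flaw is that it forgets which grew when. Imagine buds of 36 and 4 millimeters. They score 0.9. Now let the winner stop, and let the loser wake and reach 30. The score is about 0.55, and nearly all evidence of dominance has vanished. In some genotypes this happens often enough to pull down the mean, even within ten days.

So we go back to the morning pictures. For each segment, put the bottom bud's length on the horizontal axis and the top bud's on the vertical, and connect the days. Does the line climb diagonally? Those buds grew together, suggesting weak competition. Does it stay beside an axis? That is dominance. Does it leave the axis at a sharp corner? Those buds took turns, so check on a time plot whether the second started as the first slowed. Tally the three shapes by genotype. Only diagonal climbs let you read those pairs as weak competition.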